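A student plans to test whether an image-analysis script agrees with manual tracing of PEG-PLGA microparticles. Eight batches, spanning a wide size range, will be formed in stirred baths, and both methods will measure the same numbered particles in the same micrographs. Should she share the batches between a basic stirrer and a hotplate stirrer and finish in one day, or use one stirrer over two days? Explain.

Model answer: Particles swelling between measurements is no concern, since both methods read one image. The split across machines looks more serious, because an apparatus can stamp a common offset on everything it produces. Indeed, stirrer models at identical settings can differ by about a third in mean particle diameter, enough to imitate or conceal a formulation effect.

Such an offset misleads only when the conclusion depends on why batches differ. Here each particle is compared with itself. Whatever diameter the stirrer gives it, script and tracer face the same object, and varied sizes are wanted anyway. She should use both stirrers and finish in a day.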